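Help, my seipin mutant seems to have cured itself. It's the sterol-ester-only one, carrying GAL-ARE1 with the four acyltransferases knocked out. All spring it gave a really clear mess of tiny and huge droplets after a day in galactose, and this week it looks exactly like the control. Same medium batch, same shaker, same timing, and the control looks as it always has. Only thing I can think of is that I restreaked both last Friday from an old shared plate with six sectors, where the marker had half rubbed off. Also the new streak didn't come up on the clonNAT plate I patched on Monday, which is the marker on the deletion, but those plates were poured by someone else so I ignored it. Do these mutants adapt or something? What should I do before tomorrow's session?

You almost certainly restreaked the wrong sector, perhaps the control. Adaptation wouldn't remove clonNAT resistance, and faulty plates are unlikely to explain normal droplets as well.

- Today, streak both strains from the freezer. Patch the suspect streak on clonNAT beside known resistant and sensitive strains to test the plates.
- Run colony PCR for the deletion junction and intact SEI1 (FLD1) on both current streaks and the old sectors. That gives you an answer in a few hours.
- If a sector checks out, or you have a trusted spring culture, start it now, but use it tomorrow only if it gets its usual pregrowth and full day in galactose.

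Otherwise, move the session, since frozen stocks need two or three days to give colonies. Set aside this week's data and retire the shared plate.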